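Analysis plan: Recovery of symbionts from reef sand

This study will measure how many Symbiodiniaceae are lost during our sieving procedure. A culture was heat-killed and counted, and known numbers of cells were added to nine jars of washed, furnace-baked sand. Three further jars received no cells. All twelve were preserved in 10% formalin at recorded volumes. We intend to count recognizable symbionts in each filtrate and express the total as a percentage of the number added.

Cells will be counted by appearance, without stain. That practice can mislead when preserved samples contain an unknown mix of formerly living and dead symbionts and intact cells are reported as alive. In that case, trypan blue applied after formalin, checked against fixed controls, can reportedly separate the two. Here every cell was killed before it was added, and the outcome is physical recovery, so there is no live fraction to estimate.

We will homogenize each jar's contents for about five seconds in a fume hood, sieve them through 120 µm and then 20 µm nylon, and measure the filtrate volume. Eight brightfield hemocytometer counts will cover all round cells of about 6–12 µm that match the starting material, with identity confirmed at higher magnification.

Percent recovery will equal 100 × cells per milliliter of filtrate × filtrate volume in milliliters ÷ cells added. We will report the mean and spread across the nine jars, including any zeros. The three blanks will reveal whether debris is being mistaken for cells.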